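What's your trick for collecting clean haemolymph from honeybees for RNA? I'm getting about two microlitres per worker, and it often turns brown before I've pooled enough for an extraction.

Stop pooling it neat, and expel each bee's haemolymph straight into lysis reagent, which stops the phenoloxidase behind the browning and protects the RNA. I'd collect 10 to 20 bees into 500 µL of TRIzol, mixing after each, then freeze at minus 80 °C. Add glycogen at precipitation, as the pellet will be tiny.

Two microlitres is a reasonable yield. Chill the bees until still, then slip a fine glass capillary shallowly between the dorsal abdominal plates and let it fill without squeezing. Discard cloudy or yellow-brown draws before they reach the pool, since these suggest gut contents. If that keeps happening, clip an antenna and press the thorax gently for a cleaner drop.

If you need to pellet haemocytes first, collect into ice-cold PBS with a little phenylthiourea and spin promptly.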